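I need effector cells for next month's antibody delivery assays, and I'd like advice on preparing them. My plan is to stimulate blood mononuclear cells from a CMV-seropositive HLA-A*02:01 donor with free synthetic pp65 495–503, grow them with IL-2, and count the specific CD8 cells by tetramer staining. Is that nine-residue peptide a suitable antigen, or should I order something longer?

The nine-residue peptide is right. Extra downstream sequence matters when display from an antibody fusion in culture is meant to prove cytosolic delivery, because a pp65 480–503 fusion can load surface HLA without getting inside.

You are using free peptide to expand T cells, so loading from outside is exactly what you want, and your tetramer count makes no claim about entry. Stimulate with 495–503 at your usual concentration, keep an unstimulated culture for comparison, and expand the cells as planned.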